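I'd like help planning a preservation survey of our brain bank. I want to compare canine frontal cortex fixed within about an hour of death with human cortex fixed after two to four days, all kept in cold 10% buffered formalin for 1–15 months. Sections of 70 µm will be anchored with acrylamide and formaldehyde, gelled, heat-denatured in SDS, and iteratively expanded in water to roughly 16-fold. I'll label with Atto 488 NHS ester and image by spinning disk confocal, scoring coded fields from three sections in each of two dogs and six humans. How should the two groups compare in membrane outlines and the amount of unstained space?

I first ask what will make an outline visible. Hot SDS removes lipids, and the NHS ester labels amines on retained protein, so I will be seeing membrane-associated protein and the edges of cytoplasm. Could that erase the difference? It would have to remove boundaries even from well-preserved tissue, but anchored protein should still delineate cells and neurites. At 16-fold, resolution should be roughly 20 nm, enough for many profiles, though not the bilayer. Lipid extraction, including any by methanol in the formalin, will leave myelin and droplets pale in both groups, so I would not score those as damage.

Next I consider formalin's other effects. Months of crosslinking can consume amines and resist denaturation, giving dim labelling, uneven expansion or tears that resemble empty space. To overturn the comparison, this would have to be severe and concentrated in one group. Both share the storage conditions, and anchoring and hot SDS should loosen the tissue adequately, so I expect mostly variation between specimens. I would overlap storage times, measure each specimen's expansion factor and score sharp-edged cracks separately.

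Against this, two to four days without fixation is a large insult. Cells and astrocytic processes swell, organelles vacuolate, and membranes and cytoskeleton break down. Gelation will preserve those changes. Species, age and agonal state are confounded with delay, which limits attribution but is unlikely to reverse the direction.

I expect the canine cortex to show sharper, more continuous outlines, more tightly packed neuropil and less unstained space. The human cortex should show blurred or interrupted boundaries and more vacuoles and pericellular and perivascular gaps, with nuclei and larger processes still recognisable. The dogs may show some swelling from immersion fixation too. I would proceed, reporting the scores as preservation of protein architecture and avoiding equating unstained area with extracellular space.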